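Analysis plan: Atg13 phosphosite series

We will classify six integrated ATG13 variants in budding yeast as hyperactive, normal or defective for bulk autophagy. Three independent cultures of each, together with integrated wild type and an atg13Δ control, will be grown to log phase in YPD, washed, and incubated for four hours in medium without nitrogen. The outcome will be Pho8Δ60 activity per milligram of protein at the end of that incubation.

The standard assay suits this design. Pho8Δ60 can understate a constitutively active mutant when cells are fed and dividing, and a marginal result there would call for a hydroxyurea arrest before the allele was dismissed. Our cultures will have spent four hours without nitrogen. Such cells barely divide, and the ordinary measurement reveals both hyperactive and defective alleles, so no arrest will be added.

All strains will be shifted at similar density and harvested after the same interval. We will subtract the reagent blank, keep reactions within their linear range, and divide product formed by reaction time and protein. The atg13Δ strain will define background, and wild type must clearly exceed it for a run to be accepted.

Each variant will be expressed as (variant − background) / (wild type − background), with independent cultures as the replicates. Conclusions will apply to the starvation response. We will call a variant hyperactive if its confidence interval lies above one, defective if it lies below one, and otherwise not distinguishable from wild type.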